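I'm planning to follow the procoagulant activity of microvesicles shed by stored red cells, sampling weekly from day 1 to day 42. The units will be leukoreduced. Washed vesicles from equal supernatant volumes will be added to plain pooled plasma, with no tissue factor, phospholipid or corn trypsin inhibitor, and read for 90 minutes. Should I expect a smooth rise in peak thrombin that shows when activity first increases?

Most people would ask about white-cell contamination, which your leukoreduction largely removes. I am more interested in the start of the series, where very little material must drive a reaction against built-in inhibition. In such a series, strong samples can behave well while weak ones straggle past the end of the measurement, so the error changes along the very trend being studied.

Your early harvests are likely to be the weak ones, and the inhibition comes from tissue factor pathway inhibitor (TFPI) in the pool. Don't be reassured by a lack of tissue factor on the vesicles: TFPI also inhibits factor Xa and early prothrombinase. I suspect that early curves will be erratic and unfinished, with peaks overstated because the alpha-2-macroglobulin correction can't be made. That could flatten the rise and misplace its onset. For stored red cells this needs checking, so try day 1 vesicles with and without the following treatment.

Weak vesicles generally need TFPI blocked, in addition to the omissions you've made. Add inhibitory anti-human TFPI antibodies to the plasma, initially at 100 µg/mL, and allow 15 minutes at 37°C. Prepare the pool from low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, or background could pass for early activity. If the treatment works, day 1 curves should finish and duplicates should tighten, while treated blanks stay level. Then use that dose for every time point and calibrator.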